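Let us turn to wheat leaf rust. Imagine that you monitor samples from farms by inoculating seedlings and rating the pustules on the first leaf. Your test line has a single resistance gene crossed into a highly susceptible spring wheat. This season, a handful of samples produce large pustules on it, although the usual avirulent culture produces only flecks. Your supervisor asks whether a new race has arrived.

You cannot tell yet. The rest of a plant's genome can muffle a resistance gene, letting certain avirulent isolates flourish while others, perhaps including your control, are stopped. So call those samples undetermined. Put them on a wheat line known to express that same gene strongly, beside its susceptible parent, and include several avirulent cultures and a virulent one. If the controls behave, heavy rust on both lines means virulence, while heavy rust only on the parent means avirulence. I am drawing on limited canola evidence, so let that comparison decide for your wheat.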